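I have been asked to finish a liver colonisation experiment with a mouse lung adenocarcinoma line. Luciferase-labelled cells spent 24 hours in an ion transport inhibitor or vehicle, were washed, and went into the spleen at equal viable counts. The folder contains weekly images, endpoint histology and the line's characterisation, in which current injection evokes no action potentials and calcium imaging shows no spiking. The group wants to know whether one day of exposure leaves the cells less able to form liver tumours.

Each liver signal comes from cells that survived injection, lodged and then divided for weeks without the drug. Any difference between the groups therefore reflects the state in which treatment and washing left them.

That would worry me in a line that fires, such as a neuroendocrine small-cell line. Such cells appear to compensate for a day of silence and become overactive on release, so the supposedly inhibited group can grow more tumour. I would then need inhibition that continued inside the mouse.

These cells, however, do not spike on their own or when driven. The drug had no firing to silence, so I have no reason to expect rebound firing. The question is also about the lasting effect of a short exposure, which is just what this design measures. I will analyse it in the ordinary way.

1. I will confirm from the records that the groups were matched for passage, solvent concentration and time between harvest and injection.
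2. With the treatment labels hidden, I will apply the agreed exclusions for failed injections.
3. I will measure background-subtracted photon flux in a fixed region over the liver, using unsaturated images taken at the same delay after luciferin.
4. Treating each mouse as one observation, I will compare log flux at the planned endpoint, allowing for injection day if there were several.
5. I will back-transform the difference into a ratio of treated to vehicle burden, with a 95% confidence interval, and plot every animal's time course.
6. I will check that tumour area in the sections agrees with the imaging.

A ratio convincingly below one will mean that the exposure reduced the cells' later ability to form liver tumours. It will not separate poorer seeding from slower outgrowth, and I will say so. Nothing here calls for an extra cohort under sustained inhibition.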